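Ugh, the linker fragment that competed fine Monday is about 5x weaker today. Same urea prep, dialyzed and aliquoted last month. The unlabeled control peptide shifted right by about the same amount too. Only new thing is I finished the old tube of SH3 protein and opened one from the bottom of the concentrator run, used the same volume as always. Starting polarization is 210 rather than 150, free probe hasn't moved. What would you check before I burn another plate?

Check the concentration of the new SH3 tube, because it's probably higher than the old one. Protein collects at the bottom of a concentrator, so the same volume would bind more probe, raising the starting polarization, and take more competitor to displace it. The control shifting equally, with free probe unchanged, says your linker fragment is very likely fine.

Thaw and mix the tube, spin it for 10 minutes at top speed, and measure A280 against its buffer. Then run one row of twofold SH3 dilutions with your usual probe concentration. Choose the dilution that gives about 150 mP, ideally around 50 to 80% of the binding window. Don't just scale by 150/210 or divide by five, because neither polarization nor IC50 is simply proportional to protein concentration.

At that dilution, run a short control peptide curve. If its IC50 returns to Monday's value, go ahead with the full plate. Today's data still give a rough ranking against the control, but I'd repeat any IC50 you plan to report.

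If the concentration matches the old tube, or the plateau is higher than it used to be, suspect aggregates from concentrating. Retest the spun supernatant, and use gel filtration or another tube if it's still odd. Next time, mix the whole concentrate before measuring and aliquoting it.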